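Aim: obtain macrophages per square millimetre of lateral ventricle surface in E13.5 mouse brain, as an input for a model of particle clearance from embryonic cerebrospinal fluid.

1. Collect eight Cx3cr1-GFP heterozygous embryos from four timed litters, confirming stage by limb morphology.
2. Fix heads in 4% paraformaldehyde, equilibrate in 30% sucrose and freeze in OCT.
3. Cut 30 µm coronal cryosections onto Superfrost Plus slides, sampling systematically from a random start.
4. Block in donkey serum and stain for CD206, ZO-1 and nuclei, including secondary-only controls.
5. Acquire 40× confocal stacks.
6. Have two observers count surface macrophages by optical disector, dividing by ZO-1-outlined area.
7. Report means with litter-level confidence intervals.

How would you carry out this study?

The model needs an absolute density, so I want to know whether the cells and the surface beneath them survive processing equally well. Identification worries me little. Cx3cr1-GFP heterozygotes retain a working receptor allele, GFP reveals macrophages with weak CD206, and ZO-1 separates cells on the ventricular face from microglia within the wall. The disector also deals with cells split between sections.

Shrinkage deserves a thought, because mounted cryosections collapse in depth while keeping their cells. However, that is handled by ordinary stereology, with counting depth referred back to the 30 µm cut thickness.

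Physical loss is harder to dismiss. The neuroepithelium is a continuous sheet that bonds to the charged slide, whereas these macrophages perch on it, facing fluid. Fixation may secure some, but others will have few contacts, and sectioning can sever those. When the OCT and luminal contents dissolve in the first wash, such cells could float away while the ZO-1 outline remains perfect. The numerator would shrink and the denominator would not. Guard zones protect against losses at the cut faces, not detachment throughout the section, and both observers would agree on the same depleted count. Even a consistent loss would pass straight into the model as underestimated clearance capacity.

Imaging GFP before washing would reveal some of this, but would miss cells lost at cutting. I would rather count with the ventricle still closed, which is practical in a head this small.

I would therefore make one change: take the density from intact fixed heads, stained whole, cleared by a GFP-preserving method and imaged in three dimensions, with area corrected for any size change during clearing. I would keep the embryos, markers and analysis. I am fairly confident that slide processing risks an undercount, though I cannot say how large it would be.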